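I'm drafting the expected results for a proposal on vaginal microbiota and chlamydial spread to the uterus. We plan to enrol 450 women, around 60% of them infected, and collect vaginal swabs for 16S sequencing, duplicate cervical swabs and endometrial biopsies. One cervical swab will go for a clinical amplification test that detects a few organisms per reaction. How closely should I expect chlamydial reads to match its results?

"A few organisms per reaction" describes the tube, whereas your groups describe people. Between the two lies sampling, which can fail independently for each specimen. Two methods can therefore disagree in both directions, even when one is much more sensitive, and the better method's misses matter most when there are few true negatives to dilute them.

You expect 270 infected women. At 95% clinical sensitivity, about 14 would join the 180 uninfected, making 7% of your negatives. Low burden and differences between swabs or sites probably explain such misses. Some of these women should have chlamydial reads, and some may have endometrial infection, so writing the reads off would put the very cases you want among your controls. In the other direction, expect something like four in ten infected women to have no reads. Their positive diagnoses stand.

Write that you expect reads in up to a dozen or so test-negative women, and that most should prove to be missed infections, though that expectation rests on little evidence. Budget for replicate C. trachomatis qPCR on separate extractions of their second cervical swabs and biopsies, with blanks and women negative by both methods for comparison. Reclassify confirmed cases, retaining the original labels for a sensitivity analysis. Assign endometrial status separately. Where it stays unresolved, count a confirmed case as infected but leave her out of the analysis of spread.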